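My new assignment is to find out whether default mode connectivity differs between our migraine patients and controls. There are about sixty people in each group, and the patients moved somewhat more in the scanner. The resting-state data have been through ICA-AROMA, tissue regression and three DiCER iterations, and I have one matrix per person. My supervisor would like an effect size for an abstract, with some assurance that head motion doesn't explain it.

Both answers depend on which components AROMA happened to remove. Its ICA has a random start, and DiCER builds on whatever residuals it receives. At our sample size, the mean correlation between connectivity and motion could shift by around a tenth and change sign. Bootstrapping these matrices would never show me that.

So I need about ten versions of the cohort. I'll hold preprocessing and settings fixed, log a new seed each time, and check that caching hasn't handed me identical decompositions. Each version gets fresh tissue signals, fresh DiCER regressors, filtering and its own matrices, which stay unpooled.

From each I'll calculate the group effect and the signed mean and median absolute motion correlations, then report their means and ranges. I don't know how much a migraine contrast will move, so I'll measure its standard deviation s over K runs and continue until s/√K is small against the effect. Resampling people within groups gives an interval for the run-averaged effect. If the conclusion changes between runs, the abstract must say so.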